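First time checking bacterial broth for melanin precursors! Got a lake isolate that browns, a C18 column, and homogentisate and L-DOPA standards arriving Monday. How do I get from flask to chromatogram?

Spin, acidify, filter and inject, and catch the culture at its first tint, because homogentisate can peak then and be almost gone while the broth is still darkening.

1. Grow it with and without 1 to 2 mM tyrosine, ideally in defined medium, since rich broth crowds the trace. Incubate uninoculated medium alongside.

2. Take 1 mL at the first tint. Timing varies with the isolate, so also sample before and after, at intervals of 12 hours or less. Spin for 5 minutes at about 12,000 g, add formic acid to the supernatant to 1% and pass it through a 0.2 µm filter. Keep it cold and dark, or freeze it until Monday.

3. Make fresh 1 mM standards in 0.1% formic acid and dilute to 5 to 200 µM. Run tyrosine too, as it elutes near L-DOPA.

4. For a 4.6 mm column, inject 10 µL at 1 mL/min. Hold 2% methanol in 0.1% formic acid for 5 minutes, ramp to 40% over 15, then wash and re-equilibrate. Watch 280 nm for L-DOPA and 290 nm for homogentisate.

5. Spike a sample with each standard. A single taller peak with a matching UV spectrum is good evidence, and LC-MS would confirm it.

If L-DOPA comes off with the solvent front, try 0.1% TFA instead. If homogentisate doesn't appear, sample earlier and more often before ruling it out. L-DOPA can turn over too fast to accumulate, so its absence doesn't exclude that pathway. Finding it doesn't prove the pathway either, as unpigmented cultures can contain it too.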